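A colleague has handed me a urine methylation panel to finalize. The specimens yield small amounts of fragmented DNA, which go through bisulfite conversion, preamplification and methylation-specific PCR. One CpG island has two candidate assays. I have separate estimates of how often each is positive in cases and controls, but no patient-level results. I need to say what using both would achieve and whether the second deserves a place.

It would be easy to keep the better assay on the grounds that both read the same methylation. But they do not read the same molecules. Breakage separates their regions, and conversion leaves two distinct strand templates. With only a few tumor copies present, each assay will miss patients that the other catches. Preamplification cannot restore a missing template, and a rectal exam before collection does not guarantee one. My baseline should therefore be independence.

First, I will put the estimates on a common base of N cases, with a and b detected, and calculate U = a + b − ab/N.

Second, I will allow for shared tumor shedding. Taking M as the larger count, my forecast is M + k(U − M), with k near 0.7. If each assay found 20 of 100, I would expect about 31 together, and the independent value of 36 would still be plausible.

Third, I will repeat this for controls, since each assay brings its own false positives.

Fourth, I will make sure the amplicons are short, in different parts of the island and, if practical, on opposite strands. Every sample gets both. Either one makes the island positive, and the stronger signal enters the panel score once.

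Fifth, I will pilot real urine, because cell line DNA lacks its fragmentation. From the combined count C, I will estimate k = (C − M)/(U − M) and bootstrap patients for an interval. The second assay stays if its extra cases are worth its extra false positives, and I will then recheck the panel threshold against our target specificity.

The pilot matters because support for 0.7 is limited and pairs vary widely. I would expect little gain if one assay already caught nearly every methylated tumor. Patchy methylation, strand effects or assay error could also cause disagreement. If repeating one assay on a fresh aliquot adds as many cases, sampling is the likely explanation.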